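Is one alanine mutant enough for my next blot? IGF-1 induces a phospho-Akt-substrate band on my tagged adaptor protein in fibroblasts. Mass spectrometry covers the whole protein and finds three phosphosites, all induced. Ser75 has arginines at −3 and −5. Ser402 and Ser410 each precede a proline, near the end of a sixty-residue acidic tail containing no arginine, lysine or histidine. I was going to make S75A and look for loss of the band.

Yes, go ahead with S75A and expect the band to go. Combined mutations become necessary when several phosphorylated sites have upstream basic residues, because this antibody tolerates incomplete Akt motifs. Your two tail sites have no such residues nearby, leaving Ser75 as the only plausible target. Blot immunoprecipitated wild type and S75A with and without IGF-1, normalize to total recovered adaptor and compare the increases over basal. If the mutant is recovered normally and its increase falls to background, assign the band to Ser75.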